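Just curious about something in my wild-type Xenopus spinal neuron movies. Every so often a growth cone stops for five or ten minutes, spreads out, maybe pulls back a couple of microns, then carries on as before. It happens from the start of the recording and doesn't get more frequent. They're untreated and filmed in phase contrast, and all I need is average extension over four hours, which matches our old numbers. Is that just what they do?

Yes, that's just what they do. Xenopus spinal growth cones advance in fits and starts, and pausing for five or ten minutes, spreading out and slipping back a couple of microns is all normal. They tend to be broad when they're stationary and more streamlined when they're moving quickly, so the change in shape fits too.

Your details are reassuring as well. Trouble from the illumination or a deteriorating culture would usually build up during the recording, whereas your pauses are there from the start, don't become more frequent and end with growth resuming. Your extension rates also match your old numbers, so I wouldn't change the setup or add any controls.

For the measurement, take the change in neurite length along its path between the first and last frames and divide by four hours. Leave the pauses and small retractions in, because they're part of the average, and cutting them out would give you a higher rate that you couldn't compare with your earlier data. Use the same landmark each time, ideally whichever one you used before. If you have a free choice, the centre of the growth cone is steadier than the filopodial tips, and it shifts less than the leading edge when the cone spreads.

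If a growth cone happens to be paused in the last frame, measure it as usual, since a few microns will make little difference over four hours. You can carry on with the movies you have.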